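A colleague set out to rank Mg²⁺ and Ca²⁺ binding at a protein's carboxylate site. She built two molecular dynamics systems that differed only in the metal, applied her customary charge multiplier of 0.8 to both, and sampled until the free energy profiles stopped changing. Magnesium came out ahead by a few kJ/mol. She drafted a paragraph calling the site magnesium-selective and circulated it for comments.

The claim needs a control, because identical treatment does not give these metals identical errors. A multiplier of 0.8 can describe magnesium acceptably while making calcium's attraction to carboxylate too weak. Even an unselective site may then favor magnesium by around 3 kJ/mol.

She should first compute each metal's affinity for acetate in her own water model, trying 0.85 for the calcium system and 0.80 for the magnesium system. Each multiplier applies to the binding partner too, and both systems must stay neutral. Because dehydration is slow, she should bias water coordination as well as separation.

After correcting to standard conditions, she should compare each affinity with experimental acetate values and retune the multipliers independently where they disagree. She should also vary the bound-state cutoff, since experiments may count solvent-shared pairs.

She can then repeat the protein calculation and present both selectivities together. Her paragraph stands only if the protein discriminates clearly more than acetate does. Support for 0.85 is limited to acetate fitting, so a narrow margin would settle nothing.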